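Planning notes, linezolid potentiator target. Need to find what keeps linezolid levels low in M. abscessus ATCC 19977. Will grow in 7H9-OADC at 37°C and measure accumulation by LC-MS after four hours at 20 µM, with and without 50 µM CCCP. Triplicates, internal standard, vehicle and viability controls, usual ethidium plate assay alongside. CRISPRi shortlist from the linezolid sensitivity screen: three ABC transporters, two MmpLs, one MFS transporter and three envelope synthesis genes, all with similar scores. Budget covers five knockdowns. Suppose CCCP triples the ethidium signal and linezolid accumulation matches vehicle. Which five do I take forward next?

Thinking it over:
The tempting reading is that proton-driven efflux is out, leaving the three ABC transporters and two envelope genes. That requires CCCP to have worked in the accumulation cultures while sparing ATP-driven pumps, so I should examine both assumptions before discarding anything.

My 7H9 with 10% OADC contains about 5 g/L albumin, roughly 75 µM, against 50 µM CCCP. Albumin binds lipophilic weak acids, so the free uncoupler could be a small fraction of what I add. The usual ethidium assay uses washed cells in buffer, where that sink is absent. A tripled signal there would not establish that the cells given linezolid were de-energised. Even in matched medium, a cationic dye and a largely neutral drug need not respond alike to partial uncoupling.

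What if CCCP did work fully? M. abscessus depends heavily on oxidative phosphorylation, so four hours without a proton gradient should drain ATP and slow the ABC pumps too. Unchanged linezolid would then count against active efflux generally. Neither case gives me much reason to favour the ABC genes. Nor are the MmpLs simply drug pumps, since many export envelope lipids. Knocking one down over several generations could weaken a barrier that survives four hours of CCCP.

Could the measurement hide a change? Linezolid can leak out during washing, and some may remain on the glycopeptidolipid coat of smooth ATCC 19977 cells. Either could blunt a modest difference, but neither ranks my candidates. The similar screen scores remain my best evidence, with a slight tilt towards permeability if uncoupling was effective.

I will take two envelope genes, one MmpL, one ABC transporter and the MFS transporter, choosing the top scorers within each class, and compare linezolid accumulation directly with a non-targeting control. I am fairly confident that this CCCP result cannot eliminate a transporter family, though much less sure which gene will win. My one precaution is to rerun the CCCP comparison in albumin-free medium before citing it against efflux.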